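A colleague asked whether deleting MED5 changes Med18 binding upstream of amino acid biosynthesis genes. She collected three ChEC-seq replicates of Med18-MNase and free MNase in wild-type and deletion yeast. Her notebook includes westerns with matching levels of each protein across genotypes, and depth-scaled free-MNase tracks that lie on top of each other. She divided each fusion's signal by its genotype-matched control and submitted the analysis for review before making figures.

Keep the division by genotype-matched free MNase. It is the appropriate normalization for these data.

That calculation becomes unreliable when a mutation changes how much free MNase the cell makes or how readily it cuts. The denominator then differs between strains even after depth scaling, and a control that doubles makes steady binding appear to fall by half. In such cases, upstream signal is better measured against transcription end sites in the same library. Here, the westerns match for both proteins and the control tracks coincide. The denominator is stable, so there is no reason to replace it.

The finished analysis should run as follows.

1. Sum the signal over the 500 bp upstream of every transcription start site in each library. Take strand into account so that windows for reverse-strand genes fall on the correct side.
2. Express the sums as counts per million, which removes differences in sequencing depth.
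3. Plot the replicates against one another and average those that agree. Set aside genes whose control counts are too sparse to give reproducible ratios, using the same gene list for both strains.
4. Calculate enrichment as log2(Med18-MNase/free MNase) within each genotype. Confirm that known Mediator targets stand clearly above background in the wild type.
5. Subtract wild-type enrichment from deletion enrichment for each gene. Zero indicates no change, and −1 indicates half the enrichment.
6. Compare the genotypes across the amino acid biosynthesis genes, for example with a Wilcoxon rank-sum test. Fix the membership of that set before looking at the differences, and report the median change with the test.

The figure legend should describe the values as relative enrichment, since they do not measure absolute occupancy. She should include the blots and the track overlay as supporting material, and she can go ahead with the figures.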